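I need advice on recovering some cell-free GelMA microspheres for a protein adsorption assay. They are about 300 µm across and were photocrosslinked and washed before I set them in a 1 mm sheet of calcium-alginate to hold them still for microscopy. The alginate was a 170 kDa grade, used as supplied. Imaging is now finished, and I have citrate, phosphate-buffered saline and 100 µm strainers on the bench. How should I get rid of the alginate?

Most people would dissolve the sheet in citrate and rinse the spheres, and that is the right choice here.

Citrate can fall short when alginate particles are enclosed within crosslinked GelMA. Long chains then have to cross the network to escape and can linger for days, which is the reason for shortening them beforehand. Your spheres were already cured when they met the alginate, so it surrounds them and will disperse directly into the bath. You have no need for heat-treated alginate or a two-day leach.

Cover the sheet generously with 55 mM sodium citrate in phosphate-buffered saline and rock it at 37 °C. Allow about 20 minutes, or until the spheres move freely. Collect them on a strainer, wash them several times with fresh buffer, and transfer them to your assay buffer.

Reports on clearing alginate from GelMA vary between labs, so inspect an aliquot of your own. If you see clumps or adhering gel, repeat the soak with fresh citrate, then carry on with the assay.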